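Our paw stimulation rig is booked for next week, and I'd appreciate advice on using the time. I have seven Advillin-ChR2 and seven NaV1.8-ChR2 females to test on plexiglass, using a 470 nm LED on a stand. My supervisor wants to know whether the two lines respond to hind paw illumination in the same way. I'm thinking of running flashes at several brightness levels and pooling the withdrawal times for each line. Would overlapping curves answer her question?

They would answer it only for flashes. With slowly rising light, NaV1.8-ChR2 mice withdraw early and consistently, while the same Advillin-ChR2 mouse goes early on one trial and much later on another. Divide your booking between the two waveforms.

Begin with a short pilot to settle peak intensity and trial spacing. Acclimate the mice, wait for a stationary paw, and time responses automatically. For the flash series, locate the 50% threshold with five 100 ms pulses at each of five intensities, then give three at each step above threshold. Program seven 15 s ramps per mouse as well, switching off at withdrawal.

Plot cumulative latencies for each waveform, but don't pool trials for the statistics, since they are not independent. Calculate each mouse's median latency and coefficient of variation, which is its standard deviation divided by its mean. Expect the Advillin-ChR2 animals to have the larger coefficients under ramps. Give your supervisor both measures under both waveforms, compared as seven mice against seven.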